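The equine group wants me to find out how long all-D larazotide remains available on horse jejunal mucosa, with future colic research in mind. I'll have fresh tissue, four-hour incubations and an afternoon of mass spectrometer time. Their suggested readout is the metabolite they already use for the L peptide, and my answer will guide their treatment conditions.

Reusing the L marker is the obvious shortcut, but it can miss D breakdown. On ischemia-injured pig jejunum ex vivo, the D peptide gives up terminal glycines, produces a different dominant fragment and achieves only about double the lifetime. Labs get differing results, and I can't assume horses match pigs.

I'll therefore sample repeatedly, measuring the parent plus products cut from either end or both. If it stays intact, four hours is fine. If it's being trimmed, I'll recommend timing based on my measured half-life and a spread of doses, instead of simply more peptide.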